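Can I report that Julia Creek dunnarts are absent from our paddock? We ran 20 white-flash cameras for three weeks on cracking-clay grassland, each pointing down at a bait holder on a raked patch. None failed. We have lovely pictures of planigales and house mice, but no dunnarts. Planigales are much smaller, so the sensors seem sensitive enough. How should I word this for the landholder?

Best answer: Call it inconclusive. Planigales show that your cameras work, but resident dunnarts may rarely approach them. Expect roughly one detection per 2,000 camera-nights, about a tenth of the box-trap rate.

Calculate P = 1 − (1 − p)^n, where p is this species' nightly rate with your setup at occupied sites and n is working camera-nights. Your 420 nights had only about a 20% chance of detecting residents. Report that and recommend Elliott box traps. Findings vary between labs, so check p by running your setup where these dunnarts are known to live.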